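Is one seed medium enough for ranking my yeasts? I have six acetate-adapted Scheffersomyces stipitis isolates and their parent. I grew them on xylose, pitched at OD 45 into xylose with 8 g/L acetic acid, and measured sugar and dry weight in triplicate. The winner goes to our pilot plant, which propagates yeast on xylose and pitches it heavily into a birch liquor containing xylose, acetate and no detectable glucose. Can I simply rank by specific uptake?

Best answer: Yes. Seed sugar can reorder strains when cells must switch from glucose to xylose under acid stress, because adaptation may have improved that switch. For such a process, you would test both glucose-grown and xylose-grown inocula. Your plant sends xylose-grown cells into glucose-free liquor, so they never make the switch, and your assay already matches their working state.

Divide the drop in xylose concentration by elapsed time and mean biomass concentration, using one interval from pitching that ends before any flask runs out. Rank against the parent, then confirm the leaders in your birch liquor.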